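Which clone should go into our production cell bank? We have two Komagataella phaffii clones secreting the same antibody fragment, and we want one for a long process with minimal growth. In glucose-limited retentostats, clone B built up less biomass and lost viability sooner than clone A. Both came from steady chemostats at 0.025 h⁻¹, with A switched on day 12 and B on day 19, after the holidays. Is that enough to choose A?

Retentostat performance can reflect how long the preceding slow chemostat lasted, even when it was steady and few extra generations passed. In this species, an additional week or so can almost double maintenance while lowering viability and biomass yield. B's longer wait could therefore explain its showing, though the evidence is too limited to supply a correction factor. Keep both clones for now. Repeat the comparison in replicate, planning inoculation so that both reach steady state and switch on day 12, at about seven volume changes. Bank A if its advantage persists.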